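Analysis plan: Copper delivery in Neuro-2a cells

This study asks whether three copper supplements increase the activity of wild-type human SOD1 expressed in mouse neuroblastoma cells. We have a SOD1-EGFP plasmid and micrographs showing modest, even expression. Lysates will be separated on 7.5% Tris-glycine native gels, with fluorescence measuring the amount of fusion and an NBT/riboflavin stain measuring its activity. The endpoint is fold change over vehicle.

The activity experiments will use SOD1-tdTomato, and the existing plasmid will be reserved for microscopy and denaturing immunoblots. The EGFP fusion runs so near native mouse SOD1 in this gel system that their cleared zones cannot be measured accurately apart. Any response of the mouse enzyme to copper could then be mistaken for a response of the human protein.

Transfected cells will be pooled and replated at six hours to equalize transfection across treatments, then harvested at about 48 hours. CuATSM at 0.5 µM will serve as the positive control.

Support for tdTomato is qualitative and comes from one cell line, so we will first verify separation in Neuro-2a. Untransfected cells and cells carrying an inactive G85R fusion must give no clearing where the fusions run. Failure will prompt a change in acrylamide percentage or running time.

Using loadings in the linear range, we will calculate background-subtracted fusion clearing divided by corresponding fluorescence, excluding the host band and counting the same species in every lane. Each ratio will be divided by the vehicle ratio from the same gel.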